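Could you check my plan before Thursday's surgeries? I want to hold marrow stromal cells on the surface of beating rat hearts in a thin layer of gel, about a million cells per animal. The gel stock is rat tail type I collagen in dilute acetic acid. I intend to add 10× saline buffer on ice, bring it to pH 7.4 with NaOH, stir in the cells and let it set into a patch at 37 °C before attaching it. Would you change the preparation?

Go ahead as planned. Adding base first causes trouble with the self-assembling peptide PuraMatrix, where it forms clumps and increases cell death, and where sonicating those clumps gives a coat that leaves the heart. Your stock is collagen, which needs neutralizing and stays workable while cold, then forms its network on warming.

Chill everything, add the buffer, and mix in NaOH until the pH is 7.2–7.4. Add the cells last, cast promptly and allow about thirty minutes at 37 °C. Run your routine viability and retention checks on the patches.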